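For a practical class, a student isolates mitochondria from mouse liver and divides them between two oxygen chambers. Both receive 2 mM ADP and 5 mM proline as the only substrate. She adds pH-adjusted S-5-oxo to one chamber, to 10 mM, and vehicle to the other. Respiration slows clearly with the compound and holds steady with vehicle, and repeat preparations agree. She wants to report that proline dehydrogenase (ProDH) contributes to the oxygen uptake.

She should report the inhibition as evidence that ProDH contributes, just as she intends.

**Question 1. When would an S-5-oxo experiment give the wrong impression?**

It misleads when a lack of response is taken to mean that ProDH is uninvolved. Mouse kidney mitochondria keep respiring on proline in 10 mM S-5-oxo even though they use the enzyme. There, tetrahydro-2-furoic acid (THFA) is needed to expose the dependence.

**Question 2. Does that concern affect her conclusion?**

It does not. Her mitochondria came from mouse liver, where this dose is effective against 5 mM proline, and she saw the expected slowing. She has no negative result to explain, so the ordinary interpretation stands without a change of inhibitor.

**Question 3. How should she express the result?**

For each preparation, she calculates percent inhibition as 100 × (1 − treated rate ÷ vehicle rate), using background-corrected rates. She then gives the mean and spread, with the tissue and both concentrations. Because inhibition may be partial, she should not assign the remaining respiration to another enzyme.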